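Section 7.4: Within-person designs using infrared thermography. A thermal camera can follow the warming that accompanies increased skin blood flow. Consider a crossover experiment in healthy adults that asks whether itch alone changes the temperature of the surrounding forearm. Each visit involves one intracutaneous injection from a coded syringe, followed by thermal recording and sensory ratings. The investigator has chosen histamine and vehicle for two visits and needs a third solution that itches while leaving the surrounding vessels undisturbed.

The third solution must be chosen for its behaviour when injected. Cowhage is the familiar candidate, but it is nearly flare-free only as spicules. Injected extract dilates vessels over roughly ten times the area, so the resulting warmth could be wrongly attributed to itch alone. The likely explanation, still an inference, is that injection reaches the deeper mechano-insensitive C-fibres responsible for axon-reflex flare.

Suitable choices are β-alanine at 8.9 mg/mL and BAM8-22 at 0.04 mg/mL, each given as 50 µL in synthetic interstitial fluid at pH 7.4. These act mainly on mechanosensitive fibres. The small erythema that BAM8-22 sometimes causes is no reason to reject it at this dose. Concentrations intended for loading spicules are far higher and should not be substituted.

Because the evidence is limited and temperature is an indirect measure, validate the stimulus with perfusion scans at baseline, 1.5 and 3.5 minutes. Treat a maximum vasodilated area above about 1 cm² as possible flare, judged against vehicle and histamine. Confirm that itch reaches at least 1 out of 10.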